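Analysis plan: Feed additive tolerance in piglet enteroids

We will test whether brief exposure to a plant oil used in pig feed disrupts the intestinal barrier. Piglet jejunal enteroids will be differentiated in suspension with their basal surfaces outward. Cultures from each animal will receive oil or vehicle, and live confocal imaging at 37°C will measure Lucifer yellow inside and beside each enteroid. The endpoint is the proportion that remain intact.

A pilot will determine the direction of scoring. Comparable human enteroids can concentrate this dye in healthy lumens, probably by apical BCRP efflux, which makes brightness an unsafe sign of damage. That evidence is thin, varies between labs and may not extend to pigs. We will therefore follow untreated cultures in 100 µM dye, with and without the BCRP inhibitor Ko143.

If dye accumulates, we will preload to a plateau, initially allowing 30 minutes, and then apply treatments. About 40 mature enteroids per group will be tracked for 90 minutes with calcium and dye present. Retention will equal the lumen-to-bath ratio divided by its value when loading ended.

Finally, EDTA exceeding the divalent cations will be applied for 30 minutes. Intact status requires loading, retention above a cutoff separating untreated and EDTA controls, and a marked fall after EDTA. Nonloaders will be reported as indeterminate. A parallel dye washout will check for leaks concealed by pumping.

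If pilot lumens instead stay dark until EDTA is added, we will score exclusion.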